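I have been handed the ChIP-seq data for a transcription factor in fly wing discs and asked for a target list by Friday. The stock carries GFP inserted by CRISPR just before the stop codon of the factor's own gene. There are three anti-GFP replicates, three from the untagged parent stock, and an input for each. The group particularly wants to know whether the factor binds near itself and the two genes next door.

Before I start, does the tagged stock carry extra copies of any genomic sequence? It would if the factor came from a BAC or fosmid. Reads from such a clone align to its native locus, neighbors included, and suspect peaks can fill that stretch despite input subtraction and an untagged control, probably because the added copies scale up background differences. I would then set aside the whole interval and take back only peaks with independent support, such as a strong motif at the summit.

But this GFP went into the gene itself. Both stocks have the same number of copies of the gene and its neighbors, so there is no interval to exclude. Masking the region would only throw away the sites the group cares about.

I will run the usual analysis. I will call peaks against input, keep those that reproduce, and remove those also enriched in the parent stock. Then I will derive the motif and assign genes. Peaks beside the factor's gene get judged by the same thresholds as all the others.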